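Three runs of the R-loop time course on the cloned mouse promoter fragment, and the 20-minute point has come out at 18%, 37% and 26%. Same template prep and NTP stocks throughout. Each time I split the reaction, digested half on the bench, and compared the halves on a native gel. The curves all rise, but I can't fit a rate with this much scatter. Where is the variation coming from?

I would suspect the bench digestion first. Your score depends on how completely RNase H works, and that changes with room temperature and timing. Your existing gels can test this: quantify the shifted fraction in the undigested halves alone. If those agree across runs, the digest is responsible. If they also scatter, look at stopping and handling.

- Digestion may be incomplete. Use a 37 °C block for a timed 30 minutes, with about 5 U per sample from a master mix, and incubate the mock half alongside. Check once that doubling the enzyme changes nothing. If the displaced strand is G-rich, quadruplexes may help R-loops survive a mild digest, though this varies with template and enzyme. If the surviving band clears with longer digestion at 37 °C, count it as R-loop and fit the undigested lanes.
- Transcription may continue after sampling. Stop each aliquot with EDTA in excess over magnesium, then desalt into RNase H buffer, since the digest needs magnesium. Avoid heat, which can rearrange hybrids.
- Polymerase activity may differ between days. Use one batch with fresh DTT and prewarm the mix. Assemble at room temperature, because spermidine can precipitate cold DNA.
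- Quantification may drift. Run gels cool, avoid saturation and measure shifted signal as a fraction of each lane, with consistent background subtraction.

Before another full course, stop one 20-minute reaction and process it in triplicate. Tight replicates clear the workup and gel within that day. Then fit each run separately, including early points and a plateau, since runs with different amplitudes can still share a rate constant.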